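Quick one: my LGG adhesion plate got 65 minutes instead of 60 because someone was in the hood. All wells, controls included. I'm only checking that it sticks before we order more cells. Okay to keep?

Yes, keep it. Five extra minutes won't change whether LGG sticks, and the controls had the same incubation, so the comparison holds. Note the 65 minutes in your records, and go ahead with the order if adhesion is clearly above background.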